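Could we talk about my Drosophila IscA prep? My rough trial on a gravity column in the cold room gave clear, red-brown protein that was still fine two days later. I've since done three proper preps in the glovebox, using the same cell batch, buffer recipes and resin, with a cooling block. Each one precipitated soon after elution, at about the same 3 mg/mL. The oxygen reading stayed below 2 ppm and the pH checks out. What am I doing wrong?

Possibly nothing. My best bet is that your IscA tolerates air better than the box. Mouse ISCA1 can precipitate anaerobically yet stay soluble in air with its [2Fe-2S] cluster. The cause is unknown and proteins differ (ISCA2 purifies well anaerobically), so test yours against these causes:

1. The protein warms on the column, since the block only chills tubes and boxes often reach 25 to 30 °C. Chill the sealed buffers and jacket the column or bind in batch in the block. Measure the liquid temperature, since a block from the freezer can also freeze fractions.
2. The anaerobic form needs a different buffer. Collect into buffer to stay near 1 mg/mL, then promptly desalt into 300 mM NaCl and 10% glycerol at your usual pH.
3. Degassing concentrated the buffers or depleted mercaptoethanol. Add any reductant afterward.

Split one lysate between the cold room and the box, using glovebox buffers and cold columns for both. Record UV-visible spectra immediately, then warm a sealed aliquot of each to box temperature. Clouding only after warming implicates temperature, clouding only in the box prep suggests the atmosphere, and clouding in both cold eluates points to the buffers.

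If the spectra match, use whichever prep gives more soluble, loaded protein, aiming for about one iron and one sulfide per monomer. If they differ, favor fixing the anaerobic prep, because air can change a cluster's type or binding site without removing it. If only air works, check the cluster type independently, for example by whole-cell Mössbauer of induced and uninduced ⁵⁷Fe-labeled cultures.

Keep transfer assays anaerobic either way. Only if loading is poor, reconstitute anaerobically at about 50 µM protein, with DTT and roughly two equivalents each of iron and sulfide.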